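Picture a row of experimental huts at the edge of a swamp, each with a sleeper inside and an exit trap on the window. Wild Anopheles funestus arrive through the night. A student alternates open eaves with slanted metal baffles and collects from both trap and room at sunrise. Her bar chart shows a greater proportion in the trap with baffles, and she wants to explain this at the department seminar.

Notice that the baffles sit in the mosquitoes' entrance. If they admit fewer, the room may empty and her bar grow taller without one additional capture. Before proposing a mechanism, she should plot trap, room and total counts per hut-night and estimate each baffled-to-open ratio with its interval. More in the trap, with the total maintained, supports diversion. An unchanged trap catch beside a reduced room catch shows only that fewer were found indoors, possibly through restricted entry. Labs disagree on this effect, so make the same check in your own huts.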